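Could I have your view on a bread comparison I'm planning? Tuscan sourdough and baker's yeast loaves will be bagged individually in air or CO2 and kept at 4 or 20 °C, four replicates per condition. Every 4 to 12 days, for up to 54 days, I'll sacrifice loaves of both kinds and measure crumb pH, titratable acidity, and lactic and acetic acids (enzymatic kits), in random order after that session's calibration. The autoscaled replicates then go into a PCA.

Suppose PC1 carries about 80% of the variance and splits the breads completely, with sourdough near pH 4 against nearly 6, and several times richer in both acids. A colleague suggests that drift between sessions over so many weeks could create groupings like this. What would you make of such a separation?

Both breads are measured in every session, in random order after a fresh calibration, and that largely settles the drift question for me. A bad day for the electrode or a new kit lot would move sourdough and yeast samples together. To manufacture this split, the error would have to follow bread type, session after session.

Could it even be large enough? A calibrated pH meter might wander by roughly 0.1 unit and the kits by perhaps 5 to 10%, whereas you have nearly two pH units and severalfold differences in both acids. Autoscaling won't promote that small error, since the bread difference dominates the spread of those variables.

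So I would read the separation as a real difference in acidity, just as lactic acid bacteria in sourdough should produce. Expect titratable acidity and both acids to load together on PC1, with pH opposite. The 80% makes sense because all four variables report much the same chemistry. Sourdough stays distinctly more acidic across your atmospheres, temperatures and storage times.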